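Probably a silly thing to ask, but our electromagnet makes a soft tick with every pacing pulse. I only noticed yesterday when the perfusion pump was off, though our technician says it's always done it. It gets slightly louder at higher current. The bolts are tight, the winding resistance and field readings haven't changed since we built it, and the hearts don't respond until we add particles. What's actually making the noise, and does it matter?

That tick is normal, and nothing you describe suggests a fault. Each pulse makes the iron core change length very slightly, which is called magnetostriction, and magnetic forces also tug on the windings. Those tiny movements make a click, much as they make a transformer hum. More current means more force, so it gets louder.

It shouldn't matter for your experiments either. Stable resistance and field readings suggest a healthy coil, and the lack of response before you add particles shows that the sound and vibration aren't pacing the hearts on their own. Save one of those particle-free traces at your highest current, since it makes a useful control for the paper.

Carry on as you are, and only take another look if the tick becomes a rattle or crackle, or the coil starts running hotter at the same settings.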